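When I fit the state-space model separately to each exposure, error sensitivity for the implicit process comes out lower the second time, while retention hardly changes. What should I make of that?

It's probably real, though it may come from your washout. Implicit adaptation is often attenuated on re-exposure, even when explicit aiming produces overall savings. Your fit suggests that people learn less from each error while forgetting at the same rate. I'd check four things before reporting it.

1. Confirm that the raw implicit curve rises more slowly the second time, and let the starting state vary in case washout was incomplete.

2. Check which error drives the model. Faster re-aiming shrinks target error and shifts the aim away from the probed direction, either of which can distort implicit estimates.

3. Bootstrap the change in both parameters and run a parameter recovery simulation, since sensitivity and retention trade off.

4. If washout used normal cursor feedback, that practice can itself suppress adaptation. Compare with a first-exposure group given matched practice before blaming prior exposure.

If it holds, report reduced implicit error sensitivity on relearning, leaving the cause open without that control. If aiming remains a confound, repeat with an error clamp.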